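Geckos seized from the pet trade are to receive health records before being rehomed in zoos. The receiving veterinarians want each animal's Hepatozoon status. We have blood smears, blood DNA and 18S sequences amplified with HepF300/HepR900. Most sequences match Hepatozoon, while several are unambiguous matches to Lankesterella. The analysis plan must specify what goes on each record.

Geckos with Lankesterella sequences will be listed as Lankesterella positive, with Hepatozoon status pending. These primers favor eimeriorinids such as Lankesterella, so an animal carrying both parasites can yield a flawless trace of just that one.

Each pending gecko will be tested with hemogregarine-specific HEMO primers. A confirmed product or gamonts on its smear will establish hemogregarine infection. We will write "Hepatozoon not detected" only if the molecular retest is negative, because smears miss light infections. Evidence for this bias is limited, so we will also run deliberately mixed templates through both assays.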